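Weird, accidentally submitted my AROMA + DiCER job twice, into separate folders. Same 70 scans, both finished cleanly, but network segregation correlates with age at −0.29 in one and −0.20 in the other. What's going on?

Most likely it's unseeded randomness. AROMA's MELODIC step starts from a random initialisation, so different components get removed each time. DiCER then estimates its regressors from different residuals, which can amplify the difference enough to shift group results.

- Confirm that software versions, settings and participant-to-age matching were identical, then find where one scan's outputs first diverge. If it's MELODIC, set its --seed option and check that two runs match through DiCER. That only reproduces one arbitrary draw.
- Plot segregation from one run against the other. If a few scans disagree, inspect their component labels and DiCER regressors. If most do, try fewer DiCER iterations or global signal regression, then recheck the spread.

The gap is smaller than the correlation's standard error of about 0.11, but it straddles p = 0.05, so don't pick a favourite. Rerun everything from the ICA onward with about ten recorded seeds, in fresh folders. Compute the motion-adjusted correlation separately for each, then report the mean and range alongside sampling uncertainty. If significance depends on the run, say so.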